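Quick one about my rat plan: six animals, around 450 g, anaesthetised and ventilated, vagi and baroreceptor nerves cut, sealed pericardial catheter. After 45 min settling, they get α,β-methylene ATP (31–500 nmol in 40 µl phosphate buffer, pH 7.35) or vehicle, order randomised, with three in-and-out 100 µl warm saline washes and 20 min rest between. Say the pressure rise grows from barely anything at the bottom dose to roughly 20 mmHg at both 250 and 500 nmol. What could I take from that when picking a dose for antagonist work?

I first wonder about scale, because pericardial dosing comes largely from cats and dogs and relies on a sac that holds fluid without squeezing the heart. A 450 g rat has a heart of roughly a gram or more, so 40 µl is small, and the 100 µl washes are withdrawn. The buffer is also near physiological pH. To explain the result, it would have to raise pressure by something approaching 20 mmHg, yet the same volume does almost nothing at the bottom dose. Compression would tend to lower pressure anyway, and the vehicle checks this directly.

Repeated dosing also relies on the response recovering, and α,β-methylene ATP desensitises P2X1 and P2X3 receptors. Could that manufacture the plateau? In an ascending series I would worry, but three washes and 20 min should allow substantial recovery, and random order means 500 nmol isn't always given to the most exposed tissue. I would expect leftover desensitisation mainly to add scatter.

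Then I ask whether the reflex survives the surgery. Cardiac spinal afferents and sympathetic outflow remain intact, while the cuts remove vagal opposition and baroreflex buffering, so a graded rise of this size fits. The ceiling could belong to the reflex as much as to the receptors, but either way, excess agonist could conceal partial blockade.

I would read this as a dose-dependent pressor response that levels off by about 250 nmol, with nothing gained at 500. For antagonist work I would choose a clear but submaximal dose, probably 125 nmol if you are using doubling steps, and go to 250 only if that response is too small to measure inhibition comfortably. I would keep the same washes and spacing, and compare challenges before and after antagonist with the same repeated challenge around its vehicle.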